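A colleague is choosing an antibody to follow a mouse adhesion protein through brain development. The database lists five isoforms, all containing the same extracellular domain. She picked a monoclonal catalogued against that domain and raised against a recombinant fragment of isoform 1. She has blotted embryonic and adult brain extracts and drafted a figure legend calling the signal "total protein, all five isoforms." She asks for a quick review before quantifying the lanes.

That legend could turn a developmental change in splicing into an apparent change in total abundance. If the immunizing fragment ran past the shared domain, the antibody may bind sequence that some isoforms lack. Relabeling the signal "isoform 1" would be equally unsupported, because other entries may encode the same protein or retain part of its tail.

Her first job is to get the fragment's full residue range from the supplier. She should translate the five transcripts, collapse duplicates, and align each remaining protein with that whole range, noting which stretches it retains. Proteins carrying the complete fragment should react. Those carrying only a portion remain uncertain.

She can resolve those cases by expressing tagged versions separately, with an empty-vector lane, and probing one membrane in two colors with the monoclonal and an anti-tag antibody from a different host. A band visible only through its tag identifies a missed isoform. The legend should name the recognized proteins, and a claim about total abundance needs an antibody shown to detect every form.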